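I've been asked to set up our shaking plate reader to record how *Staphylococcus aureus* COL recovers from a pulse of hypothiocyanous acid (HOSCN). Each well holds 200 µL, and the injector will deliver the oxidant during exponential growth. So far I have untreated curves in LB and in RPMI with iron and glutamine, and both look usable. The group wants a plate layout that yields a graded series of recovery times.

The natural first move is to fill the plate with RPMI, since it is defined and has little reduced thiol to use up HOSCN. That would probably give me a plate of overlapping curves. COL barely slows at 250 µM in supplemented RPMI, whereas in LB roughly 135–250 µM holds it back for one to two hours. RPMI probably needs at least double the dose, and I have little room in a well for extra dilute stock. So LB gets the main series.

On the day, I'll make HOSCN with lactoperoxidase, remove the enzyme by filtration, and assay bleaching of 2-nitro-5-thiobenzoate. I'll do that in a 1 cm cuvette so that I can use molarity = ΔA412 × dilution factor / (2 × 14,150) directly.

I need three independent cultures, each at the equivalent of a cuvette OD540 of 0.5 at injection. That means calibrating the reader, whose light path is different. Cells detoxify HOSCN, so uneven densities would give uneven exposures.

Each culture gets wells at 0, 95, 135, 175 and 250 µM, with buffer making up the same added volume. I'll also include RPMI wells at 0 and 250 µM, dosed from the same tube. If only LB responds, that points to the medium. If nothing responds, I'll check the stock and its delivery.

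Four hours of readings should capture both the stall and the return to normal growth. I'll plate from spare wells before and after dosing, since a recovering curve can conceal some death. If anyone later wants RNA, I'll try about 175 µM for 30 minutes and verify *merA* induction first.

I can't explain the medium effect, and the evidence covers only COL up to 250 µM. Exact delays may shift in wells, so this first plate has to establish our working doses.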